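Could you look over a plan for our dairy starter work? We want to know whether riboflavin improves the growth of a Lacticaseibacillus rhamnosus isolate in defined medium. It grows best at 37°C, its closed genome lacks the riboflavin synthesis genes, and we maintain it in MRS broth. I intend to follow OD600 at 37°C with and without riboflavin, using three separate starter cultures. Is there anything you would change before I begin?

A pair of growth curves shows whether a vitamin's supply limits growth at the temperature tested. For bacteria that make their own, a benefit can disappear at the optimum and emerge in cooler cultures. Labs report mixed results on this, so such strains need checking at several temperatures.

Your isolate has no riboflavin synthesis genes, so it needs a supply at its optimum as well. Go ahead at 37°C.

1. Prepare riboflavin-free medium, and add your recipe's usual amount to half of it. Protect both portions from light.
2. Wash each starter and dilute it heavily, because MRS carries riboflavin.
3. Read both conditions and sterile blanks every 15 minutes. Allow lag + doubling time × log2(target OD/starting OD) for the run.
4. Fit ln(blank-corrected OD) against time over the exponential phase. Report ln2/slope as the doubling time, together with the medium and temperature.

Expect little or no growth without riboflavin. If growth persists in those wells, look for carryover, traces in the ingredients or a contaminant.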